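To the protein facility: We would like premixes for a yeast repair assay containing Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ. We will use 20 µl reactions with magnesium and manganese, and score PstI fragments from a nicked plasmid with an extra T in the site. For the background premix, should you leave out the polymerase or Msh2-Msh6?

Thanks for the details. Your product will be identified by migration alone, and different molecules that migrate alike get booked as the expected one. We meet this on sizing columns, where a compact six-subunit protein can pass for a four-subunit one.

In your assay, the second species is broken, unrepaired plasmid. PstI efficiently nicks the insertion-free strand at a +T site. If Mlh1-Pms1 has cut the other strand within about five nucleotides, the molecule usually falls into the same pieces as repaired DNA, and your raw yield reads high.

We will therefore leave out the polymerase. That preserves nicking, which needs Msh2-Msh6, while preventing synthesis. Keep nucleotides and metals identical. After linearization and PstI digestion, calculate 100 × fragments / (fragments + full-length linear DNA) for both tubes, and subtract.

The other premix would miss those breaks and could introduce an opposite error. Msh2-Msh6 curbs strand displacement by polymerase δ, so removing it can raise site restoration and overstate background. To show that repair depends on the mispair, order a third mix with Msh2-Msh6(F337A), which curbs displacement but is defective in mispair binding.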